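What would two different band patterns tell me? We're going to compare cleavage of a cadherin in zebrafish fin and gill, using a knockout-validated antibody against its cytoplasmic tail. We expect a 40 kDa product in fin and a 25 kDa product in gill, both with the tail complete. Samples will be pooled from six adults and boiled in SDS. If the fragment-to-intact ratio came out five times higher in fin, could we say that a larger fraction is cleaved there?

Best answer: People will ask whether those bands are really cadherin, but your knockout validation covers that. Look instead at the numerators of your two ratios, which are different molecules. Detection efficiency cancels when you compare the same thing in two places. When the thing changes with the place, a difference in visibility is indistinguishable from a difference in amount.

If your antibody sees the 25 kDa piece poorly, gill could hold just as large a cleaved fraction as fin and still give your result. If it favours that piece, you would be understating the contrast. Antibodies against junctophilin-2 show biases in both directions. That is qualitative evidence from a single protein, with no known mechanism, so take it as grounds for testing yours.

You couldn't draw the conclusion yet, because an intact epitope and boiling in SDS don't ensure that fragments blot equally. Make reference material containing all three forms, ideally by digesting purified protein, and confirm them by mass spectrometry. Run linear dilution series for both Coomassie and blotting. For each form, calculate r = W/(C/M), where W is blot intensity, C is stain intensity for the same load, and M is sequence-calculated mass. Spike the references into denatured fin and gill lysates to see whether these approximate factors hold. Then divide every experimental band by its own r, and see whether fin still comes out ahead.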